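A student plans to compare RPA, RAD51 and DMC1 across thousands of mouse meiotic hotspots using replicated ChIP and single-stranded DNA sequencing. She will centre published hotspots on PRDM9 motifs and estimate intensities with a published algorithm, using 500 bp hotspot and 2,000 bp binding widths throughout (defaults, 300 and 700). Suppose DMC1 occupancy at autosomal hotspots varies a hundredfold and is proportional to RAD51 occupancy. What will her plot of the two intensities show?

Proportional occupancy should give a straight line when RAD51 intensity is plotted against DMC1 intensity. The wider windows could distort this if they admitted substantial background or captured very different fractions of each protein's signal from one hotspot to another. However, both proteins bind resected DNA within roughly 1 to 2 kb of the break, so the widths are sensible, and they are applied identically throughout. Differences in antibody efficiency or captured fraction mainly rescale an axis, while background adds scatter among the weakest hotspots. The linear expectation holds. She will see a strong positive correlation across about two orders of magnitude, with a slope near one on logarithmic axes.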